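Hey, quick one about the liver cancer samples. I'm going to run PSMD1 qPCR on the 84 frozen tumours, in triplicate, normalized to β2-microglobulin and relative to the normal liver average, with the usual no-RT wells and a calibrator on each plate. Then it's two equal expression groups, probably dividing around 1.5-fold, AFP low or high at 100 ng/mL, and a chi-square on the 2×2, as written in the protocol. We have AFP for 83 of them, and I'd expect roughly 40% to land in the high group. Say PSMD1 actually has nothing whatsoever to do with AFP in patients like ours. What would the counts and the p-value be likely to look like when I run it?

A chi-square compares your four counts with those predicted from the row and column totals alone. Splitting at the median fixes the expression groups at about 42 and 41 among the patients with AFP values, and 40% with high AFP means about 33 high and 50 low. Dividing by the normal liver average rescales every tumour equally, so it doesn't affect who goes in which group.

If the two are unrelated, each expression group gets about the same 40% share of high AFP, giving a table close to this:

| | AFP low | AFP high |
|---|---|---|
| PSMD1 low | 25 | 17 |
| PSMD1 high | 25 | 16 |

Chance will typically move each cell by about two patients, and roughly 95% of the time the high-AFP count in the first row will be between 13 and 21. All expected counts are well above five, so the test is appropriate.

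The p-value won't necessarily be near 1. With no association, it is spread roughly evenly between 0 and 1, in steps because the counts are whole numbers. Without continuity correction, the table above gives about 0.9, a 19 versus 14 split of the high-AFP patients gives about 0.3, and you need something like 22 versus 11 to get below 0.05. That happens by chance about one time in twenty, or a little less.

You are really ranking PSMD1 relative to β2-microglobulin, so the reference gene could create an association, but only if it tracked AFP strongly enough to move several patients across the median in a consistent direction. Nothing you've described points to that, and ordinary reference variation just reshuffles patients without raising the false-positive rate.

So expect around 40% high AFP in both groups, give or take sampling noise, and a non-significant p-value about 95% of the time.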